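Three days in darkness and four in light, on an upright plate, leave the roots of a mildly auxin-deficient Arabidopsis seedling wandering and their tips degenerating. Grown flat under unchanging light, the same hormone-poor mutant looks nearly normal. Why the first treatment is so revealing is unknown.

The general point is that a partial deficiency may be obvious in one condition and almost invisible in another.

**Exercise**

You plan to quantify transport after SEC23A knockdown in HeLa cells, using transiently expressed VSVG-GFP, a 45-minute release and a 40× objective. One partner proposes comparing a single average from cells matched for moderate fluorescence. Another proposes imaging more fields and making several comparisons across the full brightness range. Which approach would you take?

**Solution**

The knockdown is the mild mutant, and moderate expression is the forgiving flat plate. Matching makes the first comparison fair, but confines it to cells that can nearly keep up, so SEC23A would seem unimportant. Heavy expression supplies the revealing condition, although that is a fact about this assay which roots could not tell us.

Take the second approach. Inhibition is roughly 10% in low-to-medium expressers and 30% in high expressers, probably because SEC23B compensates until cargo becomes abundant. Retain healthy bright cells without saturating the detector. Fix common boundaries beforehand, starting with the top fifth of controls as high, and measure 50 to 100 cells per class, condition and replicate. Report each class's knockdown-to-control transport ratio, and do not average the classes together.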